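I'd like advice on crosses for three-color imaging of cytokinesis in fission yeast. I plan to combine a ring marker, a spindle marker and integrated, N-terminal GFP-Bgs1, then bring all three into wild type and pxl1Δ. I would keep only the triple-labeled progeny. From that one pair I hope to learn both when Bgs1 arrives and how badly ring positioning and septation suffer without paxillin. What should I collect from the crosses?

Save the siblings with untagged Bgs1, both mutant and wild type, because they will give you the size of the defects. GFP-Bgs1 makes pxl1Δ rings slide less and eases the septation defect, so labeling both strains identically still leaves you with a partly rescued mutant. The rescue could reflect a steadier or more active protein, changed expression, or something else in the strain background.

Keep several independent isolates with all three labels, with only the ring and spindle markers, and with none. Before imaging, stain early log-phase cultures with Calcofluor White at 50 μg/ml. From length L and the septum's distance d to the nearer pole, calculate 100 × (L/2 − d)/L. Score the fraction over 10%, and count cells with single and multiple septa separately. Accept the two-marker strains for these readouts if their mutant-to-wild-type difference closely matches the unlabeled pair's, within a narrow confidence interval.

Time Bgs1 arrival in the three-color cells, naming that background when you report it, and measure severity in their siblings with untagged Bgs1.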